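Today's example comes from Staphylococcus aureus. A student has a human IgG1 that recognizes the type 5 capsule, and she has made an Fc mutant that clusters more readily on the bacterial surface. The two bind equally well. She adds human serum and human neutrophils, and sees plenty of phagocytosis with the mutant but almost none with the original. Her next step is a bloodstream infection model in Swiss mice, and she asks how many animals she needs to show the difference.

A quick calculation from those curves could give her too few mice, because it treats the original antibody as inert. Her animals supply mouse complement, and with that, a seemingly inactive human IgG1 can drive phagocytosis and protect. The mutant may still win, but by much less. The evidence comes from just one pneumococcal antibody family, so she should measure her own pair.

Isn't mouse complement too weak for that? No, 2.5% serum can support uptake by human neutrophils. She should take it from her Swiss mice and run it beside 2.5% human serum stripped of IgG and IgM, diluting both antibodies twofold from 8 µg/mL. Each serum gets no-antibody and irrelevant IgG1 wells, and its own control heated at 56°C for 30 minutes, tested with both antibodies.

Then, from raw fluorescence, she divides the original's concentration by the mutant's at equal uptake. If that ratio drops in mouse serum, she plans for a smaller effect. It won't tell her the protective dose, so she also gives the original at both equal and triple doses.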